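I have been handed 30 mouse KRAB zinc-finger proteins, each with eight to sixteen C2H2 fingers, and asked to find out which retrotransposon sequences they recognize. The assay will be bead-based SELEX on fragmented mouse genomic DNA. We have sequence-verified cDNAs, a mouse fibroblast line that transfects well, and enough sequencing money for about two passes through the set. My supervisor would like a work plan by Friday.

The decision that matters most is where I make the protein. Mouse cells are tempting, but a native host doesn't guarantee a motif. For human arrays, wheat germ extract works about half the time, roughly three times as often as human cell lysate, and bacterial translation does worse still. It may offer eukaryotic folding without competing mammalian chromatin and partners, though nobody knows. The size of that advantage is uncertain, and I am extrapolating to mouse, so I will also run a few matched constructs, including known binders, from both sources in one batch.

My steps will be these.

1. I will clone each cDNA into an SP6 wheat germ vector with N-terminal eGFP, adding array-only versions of the large proteins.
2. I will express them by high-yield coupled transcription-translation, budgeting 5 µL per selection per cycle.
3. Each selection gets 1 µL of protein G magnetic bead slurry loaded with anti-GFP antibody. Beads and plates get a 15-minute BSA block and a wash.
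4. I will capture protein for an hour at room temperature, then wash off extract and template DNA.
5. The library will bind for an hour in mild buffer containing zinc and about 140 mM KCl at pH 7, followed by extensive washing.
6. Every amplification will end with one extra cycle using fresh primers and nucleotides, then mung bean nuclease to suppress single-stranded artifacts.

I will score preparations by motif enrichment. Fluorescence and blots can reveal failed expression, but a bright protein of the right size can easily select nothing. Each motif needs an independent assay, or at least a replicate, before I assign it to a retrotransposon. The fibroblasts are my fallback for proteins that fail or seem to need mammalian partners, and I should accept that some may have no sequence preference.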